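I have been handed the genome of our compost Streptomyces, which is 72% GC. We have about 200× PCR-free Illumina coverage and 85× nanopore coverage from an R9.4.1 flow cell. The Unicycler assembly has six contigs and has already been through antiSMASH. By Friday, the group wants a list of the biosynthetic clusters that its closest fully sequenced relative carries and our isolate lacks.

My first thought is to BLAST the relative's clusters against the contigs, but that only searches what was assembled. Unicycler builds its graph from Illumina reads and uses long reads mainly to resolve it. At this GC content, whole clusters can be poorly represented in that graph and stay missing, despite deep PCR-free data. Six tidy contigs could be short by a tenth of the genome.

So I need an assembly that does not depend on that graph. I will run Canu on the nanopore reads alone, then on subsamples to see whether length and contiguity level off. That might take around 70×.

Next I will polish with Pilon, because R9 indels can both hide clusters and create false ones. Wherever short reads fail to map uniquely, errors will survive, so I cannot trust frameshifts there.

Then I will calculate (long-read length − hybrid length) / hybrid length and align the assemblies, discounting contaminants and duplicated contig ends. Extra sequence with normal nanopore depth and little Illumina depth would suggest library bias.

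Either assembly could miss a call, so I will annotate both. I will pair clusters by nucleotide alignment, since frameshifts obscure protein matches, and flag split or contig-end clusters before counting.

For anything still missing, I will map raw long reads to the relative. Coverage throughout a cluster means we have it. No cluster-specific coverage, ideally with reads joining the flanks, supports absence.

Friday's list will say "absent" only where Canu and the raw reads agree. Other missing clusters get "not detected in this assembly", with the assembler named. The relative may look richer simply because it is finished.

Our hybrid might be fine. Labs report mixed results, hybrids can be nearly complete at about 30–68% GC, and evidence above 70% is thin. The comparison will tell me about this strain.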